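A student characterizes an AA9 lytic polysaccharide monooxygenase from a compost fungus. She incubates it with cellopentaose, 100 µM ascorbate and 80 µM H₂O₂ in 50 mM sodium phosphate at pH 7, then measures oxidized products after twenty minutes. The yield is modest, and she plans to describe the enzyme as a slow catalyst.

**Does this yield establish slowness?**
No. In some LPMOs, phosphate slows copper reduction about tenfold and hastens inactivation, lowering yields while sparing initial rates.

**When would slower reduction cost product?**
Each reduction supports roughly twenty cleavages, so expect losses only when scarce ascorbate or substrate makes re-reduction limiting.

**What should she compare?**
Evidence covers few enzymes, so she should test hers in phosphate and pH-matched MOPS. She should separately measure reduction by anaerobic stopped-flow fluorescence, initial rate from early slopes, and total turnover. If a plateau leaves peroxide, renewed consumption with fresh enzyme indicates inactivation.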